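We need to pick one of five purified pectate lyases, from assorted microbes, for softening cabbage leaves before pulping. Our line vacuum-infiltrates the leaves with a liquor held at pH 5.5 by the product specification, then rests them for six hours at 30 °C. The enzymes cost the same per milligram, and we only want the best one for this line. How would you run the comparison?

You have diverse candidates facing a single set of conditions, which ordinarily penalises those whose optimum lies elsewhere. An alkaline lyase may well do badly at pH 5.5, and if you were asking what each enzyme can achieve, you would give each its preferred buffer.

Your specification, though, means that the winner will always work at 5.5. Talent at another pH cannot change your choice. Put all five into the actual liquor at equal concentration, say 0.4 mg/mL, and infiltrate your own cabbage, including a liquor-only control. Measure softening after six hours at 30 °C, and buy whichever does best.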